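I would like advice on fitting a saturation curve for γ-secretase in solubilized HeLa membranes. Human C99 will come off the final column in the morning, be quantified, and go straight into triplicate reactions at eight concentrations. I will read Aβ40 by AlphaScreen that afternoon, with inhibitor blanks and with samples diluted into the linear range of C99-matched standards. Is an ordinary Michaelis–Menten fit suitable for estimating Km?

Yes, it is. The low end of such a curve becomes suspect when C99 has been frozen, especially for over a week at −80°C. In one assay of this type, that reportedly produces erratic low-substrate signals despite strong activity at saturation. Your substrate goes directly from the column into the reactions, so there is no stored stock to qualify.

Subtract the inhibitor blanks, correct for dilution, and convert Aβ40 to initial rates. Fit v = Vmax[S]/(Km + [S]) by nonlinear regression, inspect the residuals as usual, and report Km with its confidence interval.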